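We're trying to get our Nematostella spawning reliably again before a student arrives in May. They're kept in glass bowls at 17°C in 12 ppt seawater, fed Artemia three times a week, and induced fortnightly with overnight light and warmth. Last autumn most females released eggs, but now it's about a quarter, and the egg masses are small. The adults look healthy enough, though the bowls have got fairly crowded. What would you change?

I'd thin the bowls and feed more. Small egg masses from healthy-looking adults usually mean they lack the reserves to make eggs, and crowding both reduces each animal's share and fouls the water. Your salinity, holding temperature and fortnightly schedule are all reasonable.

Move the largest adults into dedicated spawning bowls, at roughly 15 to 20 per 200 to 250 ml. Feed freshly hatched, rinsed Artemia five days a week, and give each animal a small piece of mussel once or twice weekly, including about two days before induction. Change the water a few hours after mussel feeds, and wipe or swap the bowls weekly. Check salinity occasionally, as evaporation pushes it up.

Rest them from induction for three to four weeks on this regime. Meanwhile, put a temperature logger in a dummy bowl and run your usual overnight cycle, since a weakened cue is the next likeliest cause. Aim for water at 24 to 25°C and about 10 to 12 hours of bright white light. A colder room, a failing timer or stacked bowls can all blunt the stimulus. Keep the animals dark between inductions, change them into fresh, cooler 12 ppt water afterwards, and watch for eggs over the next few hours.

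When you restart, put females in individual cups or six-well plates for a couple of rounds to identify the dependable ones. This also checks the sexes, since fission can gradually fill a bowl with clones of a male or a poor spawner. Keep the best females separate from the males, in two groups induced on alternate weeks, so your student gets eggs weekly and can time fertilisation.

Allow six to eight weeks for recovery, and do a trial fertilisation before May to check the males. If two inductions after the rest are still poor, ask another lab for proven adults while there's time to settle them in.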